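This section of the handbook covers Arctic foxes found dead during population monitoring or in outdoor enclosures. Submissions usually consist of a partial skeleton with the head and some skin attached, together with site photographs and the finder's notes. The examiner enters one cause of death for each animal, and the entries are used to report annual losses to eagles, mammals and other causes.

Such remains are left when predators and scavengers feed, often consuming the fatal injuries within hours. Counting only wounds that bled therefore misses eagle kills.

1. Before disturbing the head, record the jaw position and inspect the whole mouth, back to the throat. Feathers bitten from an attacker can outlast the wounds, although their absence rules out nothing.
2. Photograph feathers where they lie, collect them with clean forceps, and store them dry and separately. Obtain specialist or DNA identification, because prey and corvids also leave feathers.
3. Swab wound margins before skinning, to limit DNA contamination. Then examine beneath the skin of the upper neck and shoulders, because talons may strike there and spare the skull.
4. Check severed ribs for tooth marks, because eagles also cut ribs. Either finding shows only who fed.
5. Enter "eagle" for talon wounds with hemorrhage, "probable eagle" for eagle feathers in the mouth without evidence of another killer, and "undetermined" for feeding signs alone.
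6. Compare entries with tracks and camera images, and give totals including and excluding probable cases, because the error rates are unknown.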